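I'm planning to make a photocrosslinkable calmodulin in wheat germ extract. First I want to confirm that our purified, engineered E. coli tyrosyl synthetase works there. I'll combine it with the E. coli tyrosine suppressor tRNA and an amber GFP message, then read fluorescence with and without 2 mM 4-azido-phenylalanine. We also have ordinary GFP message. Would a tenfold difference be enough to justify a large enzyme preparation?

That difference would show that readthrough needs the analogue. To learn whether it needs your enzyme, you must leave out the enzyme alone. A plant lysate can give readthrough with this tRNA and analogue without any added synthetase, and that signal also disappears when the analogue is withheld. Whether wheat germ does so at 2 mM is not established, so build the test into your first plate.

1. Make one master mix of extract and suppressor tRNA, so that all wells start alike.
2. Set up the complete reaction, C, with amber message, analogue and synthetase.
3. Set up H identically, replacing the synthetase with an equal volume of its storage buffer. Your decision rests on this reaction.
4. Add your planned no-analogue reaction, a reference with ordinary GFP message, R, and a blank without message. Keep the solvent content equal throughout.
5. Incubate replicates together under your normal wheat germ conditions. Read them at the same settings, subtract the blank, and repeat with freshly assembled mixes.
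6. Look at H first. If it is no brighter than the blank, use your comparison with and without analogue as planned.
7. If H is above the blank, calculate (C − H)/R. This is the gain you can credit to the enzyme, provided it recurs between runs. C/R describes only total suppression.
8. If C and H are indistinguishable, keep the enzyme, since it may still be active, and run a concentration series starting at zero. Should both be close to R, there is little room for a gain, and the first thing to try in that series is less analogue or tRNA.

Fluorescence does not reveal which residue went in, so click a dye onto a sample of product to look for the azide before crosslinking. Commit to the large enzyme preparation when the complete reaction reproducibly beats the one with storage buffer.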